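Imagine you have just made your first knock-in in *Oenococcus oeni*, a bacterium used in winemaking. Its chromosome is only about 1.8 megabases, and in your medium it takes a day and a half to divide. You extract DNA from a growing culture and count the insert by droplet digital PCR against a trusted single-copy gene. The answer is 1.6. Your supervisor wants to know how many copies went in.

Before you answer, look at the map. Suppose the insert is near the origin and your trusted gene is near the terminus. Every half-replicated chromosome then contributes two inserts and one reference. You may object that a tiny genome must be copied in a small fraction of those 36 hours. But whose fork speed did you use? Slow growers can also replicate slowly, and a single copy can plausibly read 1.6.

So count against a gene that gets copied at the same moment. Take a single-copy neighbor within about ten kilobases, outside the homology arms and not on the vector. Run both assays together, take minus the natural log of each channel's negative fraction, and divide insert by neighbor.

Next, grow replicate wild-type cultures to the same stage. Native site over neighbor shows you what one copy reads. Neighbor over the distant gene shows you the bias, which you must measure because few slow growers have been checked.

If your insert matches that baseline, confirm the locus by sequencing. If it repeatedly exceeds it, look for backbone or another insertion.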